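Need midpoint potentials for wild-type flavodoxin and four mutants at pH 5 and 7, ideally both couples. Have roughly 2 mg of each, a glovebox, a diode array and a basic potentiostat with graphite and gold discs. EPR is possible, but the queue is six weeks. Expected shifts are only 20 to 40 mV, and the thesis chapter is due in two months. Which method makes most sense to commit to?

Commit to optical redox titrations in the glovebox. Oxidised, neutral semiquinone and hydroquinone flavodoxin have distinct spectra, and about 5 mV reproducibility is realistic with care.

1. Use 1 mL of 25 µM protein per titration, roughly 0.4 to 0.5 mg. That allows four runs per variant, so use smaller volumes if your electrodes fit. Try 50 mM phosphate at pH 7 and acetate at pH 5, matching ionic strength and temperature.
2. Add about 1 µM each of mediators spanning the range, such as phenazine ethosulfate, indigo carmine, anthraquinone-2-sulfonate, and benzyl and methyl viologen. Read the open circuit potential of your gold disc against a calibrated Ag/AgCl.
3. Titrate with dithionite, waiting until both potential and spectrum settle. Aim for eight to ten points per couple, then reoxidise with ferricyanide to check for hysteresis. The first couple can equilibrate slowly.
4. Fit the absorbances near 460 and 580 nm together to two sequential one-electron Nernst steps.

Spend the first week repeating wild type to establish your real error, then allow three to four weeks for duplicates of everything. Test a little of each mutant at pH 5 first, since precipitation or FMN loss could spoil that series. Rising flavin fluorescence is a sensitive warning of release.

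The likely difficulty is the semiquinone/hydroquinone couple, often near or below −400 mV versus SHE. Dithionite becomes a weaker reductant in acid and probably won't finish the job at pH 5. Use deazaflavin/EDTA photoreduction there, or mediated electrolysis on gold mesh, and order the materials now.

Direct voltammetry is the best fallback for that lower couple and deserves an afternoon's trial. Use a few microlitres of 100 to 200 µM protein on polished graphite with millimolar neomycin, at 5 to 20 mV/s. It often misses the upper couple, and free FMN can give misleading peaks. Skip EPR, since the semiquinone's absorbance already tells you what you need.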